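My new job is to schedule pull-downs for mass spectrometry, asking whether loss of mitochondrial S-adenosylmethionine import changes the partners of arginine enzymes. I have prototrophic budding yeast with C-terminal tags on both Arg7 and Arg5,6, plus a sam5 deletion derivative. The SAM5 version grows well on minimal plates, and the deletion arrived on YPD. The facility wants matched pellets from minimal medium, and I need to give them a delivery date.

Most people would time the SAM5 strain and book both harvests around it, treating the tags as validated. But tolerance depends on genotype, and tagged Arg7 with tagged Arg5,6 can make a sam5 mutant require arginine. I could end up comparing growing cells with starving ones.

Switching to Arg2 and Arg5,6 is no easy escape. Those C-terminal tags, harmless separately, can together cause auxotrophy in wild type while being tolerated without SAM5. Cleavage should leave Arg2's kinase partner untagged, so known contacts won't pick me a safe pair. This all rests on plate assays in one background, so I will check our constructs.

I need eight strains: untagged, each single and the double, with and without SAM5. I will spot washed tenfold dilutions from OD 0.5 onto YPD, minimal, and minimal plus 1 mM arginine, looking for a requirement specific to the double. Next I will count liquid doublings as log2(final OD / starting OD), rediluting because stores might cover one or two.

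If the pair fails in independent isolates, I will use single-tagged strains in both genotypes, since added arginine represses the pathway. Then I can set a date.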